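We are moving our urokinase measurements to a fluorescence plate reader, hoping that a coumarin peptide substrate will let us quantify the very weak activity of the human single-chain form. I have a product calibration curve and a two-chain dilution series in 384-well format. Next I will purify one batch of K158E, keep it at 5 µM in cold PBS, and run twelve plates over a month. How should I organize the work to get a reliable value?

The usual approach is to trust the mutation and pool all the plates, but this can give a precise measurement of accumulated two-chain enzyme. Despite its plasmin resistance, K158E appears to be cut after position 158 by urokinase itself at 4 °C. Fluorescence cannot distinguish the resulting activity from that of the precursor.

Add benzamidine to 10 mM immediately after dialysis. For each session, concentrate an aliquot while it is inhibited, clear the benzamidine by size exclusion so that it cannot depress the signal, and load the plate right away. Never reuse that eluate.

Include substrate-only wells and your two-chain series. Divide the background-corrected slope per mole of mutant by the corresponding standard value at the same substrate concentration. Check reducing and nonreducing gels too, since the column will not remove enzyme that has already been activated.

Read the first plate on purification day. The evidence for mutant activation is slender, and benzamidine has not been shown to protect for a month, so pool plates only if the fraction stays level. Repurify if it rises beyond well-to-well error, and quote an upper limit if fresh protein matches background.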